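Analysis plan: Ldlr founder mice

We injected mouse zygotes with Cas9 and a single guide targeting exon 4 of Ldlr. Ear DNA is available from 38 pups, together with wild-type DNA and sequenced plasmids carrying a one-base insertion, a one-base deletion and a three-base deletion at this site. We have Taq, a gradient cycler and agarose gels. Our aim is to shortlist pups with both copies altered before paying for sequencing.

We will amplify 400–500 bp around the cut, then test for wild type with a nested 20-base protospacer primer ending on the first PAM base. Its partner will lie 150–200 bp downstream.

Standard buffer could hide the pups we want, because small indels can still amplify at 1.5 mM MgCl₂. Hotter annealing is sometimes enough, but experience varies between labs, so our controls will undergo both of these tests:

1. We will run an annealing gradient, including Tm +4 °C, in ordinary master mix for 16–30 cycles.
2. We will compare 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ over 40–45 cycles, annealing near or above the Tm. Template will stay fixed, as will dNTPs (200 µM), which bind magnesium.

An acceptable condition must amplify wild type three times and leave every mutant blank. We expect any magnesium window to be tight, near 0.8–1.0 mM. Mixtures will establish whether roughly 1% wild type remains visible, since founders can be mosaic.

Pups will be tested under standard and selective conditions. Those blank under selection will be sequenced, provided their first round worked. First-round failures will remain unscored.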